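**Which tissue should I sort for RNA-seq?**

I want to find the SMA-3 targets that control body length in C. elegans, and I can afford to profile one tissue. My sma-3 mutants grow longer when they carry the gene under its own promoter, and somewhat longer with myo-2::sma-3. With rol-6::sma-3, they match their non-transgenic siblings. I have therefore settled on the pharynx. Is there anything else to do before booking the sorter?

**Best answer:** Retest the hypodermis with elt-3::sma-3 before dropping it. The collagen promoters rol-6 and dpy-7 can be active there yet restore no length when driving a Smad. Expect only partial rescue from elt-3.

Also co-inject your rol-6 construct with myo-2::sma-3, ideally adding marg-1::sma-3, and compare against the same pharyngeal mix without it. Score several lines against their non-transgenic siblings. A construct that fails alone can add substantial length in combination, which would make the hypodermis a sequencing candidate again. Labs report mixed results with these promoters, so let your own comparison decide.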